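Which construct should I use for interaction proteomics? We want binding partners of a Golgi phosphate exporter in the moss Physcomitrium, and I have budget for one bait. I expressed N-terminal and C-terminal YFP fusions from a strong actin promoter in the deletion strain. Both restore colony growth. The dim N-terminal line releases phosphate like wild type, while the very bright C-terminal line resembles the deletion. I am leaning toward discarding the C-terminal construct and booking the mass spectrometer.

You changed dose along with tag position, so you cannot blame the tag yet. An abundant, working Golgi exporter can mimic a deletion in this assay. The likely reason is that a trace escapes to the plasma membrane and opens another exit for phosphate, even while growth is rescued.

Choose the bait at endogenous expression. Put each fusion behind the native promoter, recover two or more lines apiece, and compare their transcripts with wild type. Measure the fraction of loaded tracer released, including wild type and the deletion in the same run. Either fusion qualifies if it brings release back to normal. Use those same lines for the pull-down, since misplaced bait could collect partners it never normally meets.

To understand the bright line, look for a weak YFP rim in protoplasts with a plasma membrane marker, and check that nitrate release is unchanged. Also overexpress that fusion in wild type beside an empty vector. Extra efflux there shows a gain of function. Not every transporter does this, so yours needs its own test.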